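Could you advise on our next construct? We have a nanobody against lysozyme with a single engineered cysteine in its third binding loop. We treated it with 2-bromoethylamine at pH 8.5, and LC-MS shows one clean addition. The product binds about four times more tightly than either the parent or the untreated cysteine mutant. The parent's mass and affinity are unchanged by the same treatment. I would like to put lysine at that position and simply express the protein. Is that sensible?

Yes, lysine is the right construct to make next.

The case that calls for real doubt is a hit made by converting cysteine to dehydroalanine and then adding a thiol. That route erases the alpha-carbon stereocenter and returns a D/L mixture, so the gain might belong to a form that translation cannot make. You used 2-bromoethylamine, which alkylates the sulfur and leaves the alpha carbon alone. Your residue is still L, just as an encoded lysine will be. Your treated parent also shows that the reaction conditions alone do not improve binding.

Introduce the lysine codon, then express and purify the mutant as you did the parent. Confirm its intact mass and check that it is monomeric by size exclusion. Measure its binding alongside the parent and the alkylated protein, as you would for any new construct. The mimic has a sulfur where lysine has a methylene group, which slightly changes its geometry and basicity, so the affinities need not be identical. If the mutant binds well enough for your purpose, drop the chemical step.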